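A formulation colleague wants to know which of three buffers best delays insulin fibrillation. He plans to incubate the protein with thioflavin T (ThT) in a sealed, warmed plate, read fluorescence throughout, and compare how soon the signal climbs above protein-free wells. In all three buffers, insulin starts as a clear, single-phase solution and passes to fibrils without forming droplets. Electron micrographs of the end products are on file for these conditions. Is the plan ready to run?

Curves like these arise because ThT fluoresces weakly when free in water and strongly when bound to amyloid. As fibrils accumulate, the light from a well typically passes through a lag, a rise and a plateau.

ThT needs more careful reading when a protein is condensed into droplets and someone judges it by their appearance. Droplets of purified TIA-1 with single-stranded DNA stain from the outset, then look the same while the sample forms fibrils, so an observer waiting for them to change misses the event. This insulin forms no droplets. There is no droplet glow or outline to misread, and the instrument already measures the sample as a whole. The ordinary interpretation holds, and he can work as follows.

1. Prepare insulin in each buffer with matched protein and dye concentrations, using independent preparations as replicates.
2. Give each buffer its own blank containing dye without protein.
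3. Start reading at mixing. Keep temperature, agitation and gain the same for all wells, and continue until the curves level off.
4. Subtract the matching blank from each trace.
5. For each trace with a clear rise and plateau, calculate the midpoint as baseline + (plateau − baseline)/2, and read off the time at which it is crossed. Report a well that never rises as showing no increase during the run, and one still climbing as unfinished.
6. Compare these times, with their spread, across buffers. They describe the timing of the signal and need not mark conversion of exactly half the insulin.

The micrographs on file already identify the product under these conditions. Nothing here calls for droplet imaging or for a control protein that condenses without fibrillating. He should run the plate as planned and choose the buffer that reproducibly delays the rise longest.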